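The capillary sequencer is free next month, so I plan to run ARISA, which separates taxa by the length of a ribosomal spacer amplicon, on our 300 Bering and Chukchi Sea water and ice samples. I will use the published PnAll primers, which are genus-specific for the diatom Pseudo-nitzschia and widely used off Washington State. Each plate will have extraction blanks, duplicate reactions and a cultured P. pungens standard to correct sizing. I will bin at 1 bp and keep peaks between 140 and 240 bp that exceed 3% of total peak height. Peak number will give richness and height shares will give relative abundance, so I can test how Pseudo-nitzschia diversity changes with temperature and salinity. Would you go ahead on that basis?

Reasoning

ARISA reports only fragment length, so every peak's identity rests on the primers amplifying nothing but Pseudo-nitzschia. Their specificity off Washington depends on which other organisms live there. Bering and Chukchi water and ice contain abundant Fragilariopsis, a very close relative, along with ice-dwelling Nitzschia. Primer sites conserved across all of Pseudo-nitzschia could well be shared by Fragilariopsis, and its spacer could plausibly fall between 140 and 240 bp.

Such products would count as extra species or merge with real peaks. They would also enlarge total peak height, so a true Pseudo-nitzschia peak at 10% would fall to 2%, below the cutoff, if relatives supplied four fifths of the signal. Because Fragilariopsis thrives in ice and cold, melt-influenced water, the error would follow temperature and salinity and could create or erase the very trend being tested. Blanks would stay clean, duplicates would agree, and the P. pungens standard would size correctly throughout.

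Sizing drift could split one taxon across adjacent 1 bp bins, but capillary precision is usually finer than a base, and the standard on every plate corrects shifts between runs. I don't see that as a serious threat. Ribosomal copy number differs among species, so height shares aren't cell shares, but a roughly consistent bias still permits comparison across samples. Likewise, occasional species sharing a length make peak number a conservative index of richness without making it useless.

I wouldn't run all 300 on that basis yet. I think off-target amplification is a substantial risk, although I can't be sure of it without seeing the products. Before next month, I would sequence PnAll amplicons from a dozen or so samples spanning ice, cold fresher water and warmer water, and match each fragment length to a taxon. If they are all Pseudo-nitzschia, proceed. If relatives appear, exclude their lengths before recalculating the cutoff and shares, and use amplicon sequencing instead wherever their lengths overlap those of your targets.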